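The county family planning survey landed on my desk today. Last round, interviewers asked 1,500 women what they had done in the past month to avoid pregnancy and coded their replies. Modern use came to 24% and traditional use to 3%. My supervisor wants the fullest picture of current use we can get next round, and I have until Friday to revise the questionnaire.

Most people would just add prompts for withdrawal and rhythm. That could leave substantial modern use hidden, since even implant and injectable reports sometimes double once they are named. I'll have every unvolunteered method described to every respondent, logging prompted answers separately. I'll compare weighted prevalence before and after under both counting rules. Modern gains should lead when I keep only each woman's most effective method, and could match traditional gains when I keep everything. Results elsewhere conflict, so I'll pilot by site and ask for insertion and injection dates.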